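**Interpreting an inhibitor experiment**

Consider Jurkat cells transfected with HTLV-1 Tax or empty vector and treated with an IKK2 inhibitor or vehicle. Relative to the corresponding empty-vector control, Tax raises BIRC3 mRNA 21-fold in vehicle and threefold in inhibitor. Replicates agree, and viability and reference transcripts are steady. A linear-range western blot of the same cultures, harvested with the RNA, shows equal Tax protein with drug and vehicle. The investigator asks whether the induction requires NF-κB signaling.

The usual reading is appropriate, and the result supports NF-κB dependence.

Such an experiment becomes ambiguous when inhibition also removes the inducer. NF-κB activity can stabilize Tax in T cells, so drugs, dominant-negative IκBα and NF-κB-defective Tax mutations can each lower the protein with little change in its mRNA. Induction must then be compared with that in uninhibited cells containing equally little Tax. Because laboratories have reported mixed findings, readers should check the protein in their own cultures.

Here the blot has already answered that question. Tax is equal in the very cultures that supplied the RNA, so the samples can be compared directly, and no plasmid titration is needed.

Subtract the baseline of one from each fold change, then divide the inhibited value by the vehicle value. The fraction of induction remaining is (3 − 1) / (21 − 1), or 0.10. Repeat this for each biological replicate to estimate uncertainty. Report that IKK2 inhibition removed about 90% of BIRC3 induction at unchanged Tax protein, subject to the ordinary caveat about drug specificity.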